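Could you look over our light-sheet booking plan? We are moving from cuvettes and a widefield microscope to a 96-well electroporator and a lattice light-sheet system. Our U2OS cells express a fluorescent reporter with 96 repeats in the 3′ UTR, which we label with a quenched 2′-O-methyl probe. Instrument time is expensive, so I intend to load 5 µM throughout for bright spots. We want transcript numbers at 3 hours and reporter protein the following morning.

Settle the dose before you book. Whatever microscope you use, these probes can push up the target's mRNA and protein in susceptible cells, starting around 1.6 µM. Detection usually levels off well below that.

Use one plate for a 0.05-5 µM gradient, including wells pulsed with buffer alone. Fix a set at 5 hours for coding-region single-molecule FISH. Call spots independently in both 3D channels and plot the fraction of FISH spots with a probe partner against dose. Two-color FISH will tell you how high that curve can reasonably go.

Reserve replicate wells for quantitative RT-PCR and flow cytometry at 3 hours, your morning readout and 24 hours, comparing each with the buffer wells. Do this however good the overlap looks, since surplus transcripts appear in both imaging channels.

Take the lowest plateau concentration with normal expression to the light sheet. I would anticipate 0.4-0.8 µM, but those figures come from very few systems, and your new electroporator may deliver a different amount. Your 3-hour imaging time is fine.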